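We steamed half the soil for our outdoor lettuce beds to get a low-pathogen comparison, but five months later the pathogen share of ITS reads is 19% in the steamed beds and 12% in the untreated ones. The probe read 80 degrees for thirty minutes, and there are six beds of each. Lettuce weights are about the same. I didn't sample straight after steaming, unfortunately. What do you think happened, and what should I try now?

Most likely the steaming worked and the beds were recolonised. Thirty minutes at 80 °C kills most fungal pathogens, but it also removes their competitors, and five months outdoors is ample time for fungi to return from air, splash and underlying soil. First plot the six values per treatment, since one or two beds could account for that gap.

If it holds, I'd consider these explanations:

1. Fast colonisers took over. Alternaria, Cladosporium and Fusarium often get labelled as pathogens even when they aren't harming lettuce, which would fit your similar weights. See which genera make up the 19%, and recalculate using likely lettuce pathogens only. If one taxon drives the gap, look up its hosts, since the label also covers parasites of any weeds or moss in the beds.

2. The share rose because other fungi declined. If steamed soil has half as much fungal DNA, 19% represents less pathogen DNA than 12% in untreated soil. Run total fungal qPCR on your extracts and multiply copies per gram of dry soil by the pathogen share for a rough comparison.

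3. Some soil stayed too cool. One probe can miss cold edges, clods and deeper layers. Suspect this if poorly dispersed fungi such as Verticillium persist in patches or at depth, and use several probes next time.

I'd do the genus breakdown and qPCR first, and inspect washed roots for lesions. These won't fully separate survival from reinvasion, but they will show whether you have a pathogen problem. Bear in mind that fungal ITS primers largely miss Pythium.

For a dependable low-pathogen comparison, run a four to six week pot trial with at least six pots per treatment on a clean bench. Compare freshly steamed soil with the same soil plus 5 to 10% live soil, which largely controls for the nutrients steaming releases. Hold the coldest point at 70 to 80 °C for thirty minutes, then air it under cover for two to three weeks to let ammonium and manganese effects ease. Sample at planting and harvest, and plate some soil straight after steaming, because DNA from dead fungi still amplifies.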